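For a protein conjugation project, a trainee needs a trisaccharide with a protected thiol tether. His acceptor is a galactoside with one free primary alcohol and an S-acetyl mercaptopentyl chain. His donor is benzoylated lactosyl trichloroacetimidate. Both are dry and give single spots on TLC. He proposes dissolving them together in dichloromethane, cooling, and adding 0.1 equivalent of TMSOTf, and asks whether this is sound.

**1. When does an S-acetyl tether threaten a glycosylation?**

The risk comes with thioglycoside donors, whose promoters, such as NIS/TfOH or p-TolSCl/AgOTf, seek out sulfur. They probably react with the thioester as well, so a premixed reaction may yield next to nothing. In that setting, the donor is activated alone and the acceptor follows.

**2. Does that reasoning apply to his flask?**

It does not. He is using an imidate, which is activated by a catalytic Lewis acid. No thiophilic promoter is present, and thioesters normally survive cold, catalytic TMSOTf. Having both partners in solution from the start is the right approach.

**3. How should he proceed?**

He should stir the acceptor and roughly 1.2 equivalents of donor over activated sieves in dry dichloromethane, cool to about −20 °C, and add the TMSOTf. Once TLC shows completion, he should quench with triethylamine, filter and purify by chromatography. Routine characterization should establish the mass, the new linkage and the retained S-acetyl singlet near 2.3 ppm.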